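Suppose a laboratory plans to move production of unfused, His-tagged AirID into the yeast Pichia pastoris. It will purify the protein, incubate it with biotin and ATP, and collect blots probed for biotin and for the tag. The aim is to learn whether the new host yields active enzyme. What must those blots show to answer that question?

A biotin band is the end of a chain of events. The ligase uses ATP to activate biotin, the activated biotin reaches a suitable lysine, and enough labelled protein accumulates to be detected. A band on the enzyme therefore requires both catalysis and efficient use of the enzyme as a target. A blank cannot tell you which requirement failed.

For unfused AirID, the two do come apart. Active enzyme from E. coli or wheat extract has no detectable self-band. It may have too few accessible lysines, or it may release activated biotin too slowly. Neither account is established, and either leads to the same remedy, which is to supply a good target. Whether the yeast product behaves similarly needs checking.

First, choose a protein bearing AviTag, the peptide that BirA enzymes recognise and label directly. It must start without biotin and migrate separately from AirID.

Second, mix 2 µM enzyme with 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride. Prepare matching enzyme-only and no-enzyme tubes.

Third, sample each before and after 30 minutes at 37 °C, and blot for biotin and His. These amounts suit radiolabel detection, so repeat with more ATP if the signal is poor.

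Fourth, interpret the changes. Label in the no-enzyme lane is background that must be resolved before going further. A gain on the enzyme alone makes self-labelling usable in this system. A gain only on the substrate shows activity, without explaining the absent self-band. No gain anywhere calls for checks of expression, reagents and detection.

Finally, since wild-type BirA also labels AviTag, proximity labelling needs its own test. See whether a bait fusion labels a known partner, with unfused AirID and a non-interacting protein as controls, remembering that real partners are sometimes missed.

Accept any yeast preparation that labels the acceptor, and proceed to that partner experiment.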